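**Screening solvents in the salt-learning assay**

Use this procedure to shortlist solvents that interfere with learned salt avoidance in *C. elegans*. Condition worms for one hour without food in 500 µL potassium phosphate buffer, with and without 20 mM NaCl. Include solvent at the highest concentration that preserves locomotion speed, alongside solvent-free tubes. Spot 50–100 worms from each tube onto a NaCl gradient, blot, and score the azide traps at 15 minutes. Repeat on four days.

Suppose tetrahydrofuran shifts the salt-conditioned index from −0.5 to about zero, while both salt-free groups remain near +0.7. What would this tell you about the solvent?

Let's put the four numbers side by side. Without solvent, pairing salt with starvation moves the index from +0.7 to −0.5, a change of 1.2. With tetrahydrofuran, it moves from +0.7 to zero, a change of 0.7. So we have lost roughly 40% of the conditioning effect on this scale.

Our first worry is that zero is also what we would get from worms that cannot move properly or sense the gradient. That would take a substantial defect, and it should pull the salt-free group towards zero too. Yet those worms had the same solvent exposure, transfer and 15 minutes to reach the traps, and they still score +0.7. With speed also preserved, general intoxication or loss of salt sensation is a poor explanation. The extra 20 mM NaCl is mild, so it is unlikely to turn a tolerated exposure into a disabling one.

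Next we ask which part of the learned response is affected. The solvent is present during conditioning, and some may remain in the worms early in the test. It could weaken the starvation signal, the formation of the association, or its retention or expression. That leaves the mechanism open, but each would count as interference for this screen.

We would therefore shortlist tetrahydrofuran as partially impairing learned salt avoidance at a dose that spares locomotion and ordinary salt attraction. Conditioning still has an effect, since complete loss would put the index near +0.7. To locate the affected stage, we would next compare exposure during conditioning with exposure only just before testing.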